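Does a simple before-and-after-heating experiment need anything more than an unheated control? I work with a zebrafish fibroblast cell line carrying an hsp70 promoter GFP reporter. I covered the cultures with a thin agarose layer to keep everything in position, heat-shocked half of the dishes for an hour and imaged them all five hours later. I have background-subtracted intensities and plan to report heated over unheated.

**Best answer:** Your plan is fine. Keeping specimens still becomes a concern in whole zebrafish embryos carrying the hspb11 reporter, where mild warming seems to work through muscle contractions and tricaine during heating erases the response. You have cultured fibroblasts, which mount their own heat shock response and have no muscle activity to silence.

Average the cells within each dish, then divide the mean of the heated dishes by the mean of the unheated dishes at the same time point. Treat independently prepared cultures as your replicates, and report that ratio with its uncertainty.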